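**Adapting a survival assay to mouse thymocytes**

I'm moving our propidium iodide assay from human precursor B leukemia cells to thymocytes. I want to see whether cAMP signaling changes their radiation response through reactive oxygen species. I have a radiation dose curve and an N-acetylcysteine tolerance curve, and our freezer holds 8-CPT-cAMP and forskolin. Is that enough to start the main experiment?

You still need to test each antioxidant together with each agonist in unirradiated thymocytes. In B-cell precursor leukemia, N-acetylcysteine and 8-CPT-cAMP are individually tolerated yet jointly cause substantial apoptosis, which can masquerade as loss of oxidant-dependent protection. A tolerance curve for one compound cannot reveal this.

I can't tell you whether thymocytes behave likewise. Normal blood B cells don't, so check directly. Compare vehicle, antioxidant, agonist and the mixture at your intended endpoint. Reject any mixture that is clearly deadlier than either ingredient, and don't try to subtract the excess.

I would begin with 100 μM ascorbate, an hour ahead of the agonist. It scavenges without that killing in leukemia cells, so scavenging itself doesn't seem responsible. Forskolin also lacks the lethal interaction there, but it induces more oxidants, and conclusions may not carry between agonists.

With a compatible pair, verify that oxidants fall using CellROX Green. Then calculate radiation killing as 1 − (irradiated viability / matched unirradiated viability), and compare the agonist's effect with and without antioxidant.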